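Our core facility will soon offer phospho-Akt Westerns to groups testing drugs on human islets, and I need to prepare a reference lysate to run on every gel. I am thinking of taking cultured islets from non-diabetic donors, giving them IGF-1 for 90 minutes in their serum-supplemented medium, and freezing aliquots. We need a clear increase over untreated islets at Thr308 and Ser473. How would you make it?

Do a pilot before committing the tissue. Prepared that way, your reference can look just like untreated islets, whereas IGF-1 combined with the insulin sensitizer MSDC-0160 increases phosphorylation at both sites. The explanation is unknown and laboratories disagree in their results, so confirm it locally.

From each of several donors, make four 90-minute samples: vehicle, IGF-1, MSDC-0160 and both. Compare their ratios of phospho-Akt to total Akt within each donor. If IGF-1 consistently suffices, bank that lysate. If only the combined treatment gives the increase, bank the combined-treatment lysate instead.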